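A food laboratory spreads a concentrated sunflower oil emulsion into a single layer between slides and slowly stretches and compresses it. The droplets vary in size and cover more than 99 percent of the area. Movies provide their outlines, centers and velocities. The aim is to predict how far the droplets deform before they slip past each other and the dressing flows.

Begin with the water. At oil area fraction φ, with ρ droplets per area and two junctions per droplet, each junction has area (1−φ)/(2ρ). Its width scales as the square root, so touching junctions have centers separated by

ℓ = α√((1−φ)/ρ),

with α ≈ 2.0 for identical, ordered droplets.

Using this as the exchange threshold assumes that contacts shrink smoothly to nothing. Slow driving does not ensure that. Even non-adhesive contacts can collapse with about one junction width still flat. Center separation is then that flat length plus two half junctions, roughly doubling ℓ. A model using 2.0 would yield too late. Because the mechanism is unknown and the evidence covers one emulsion system, α must be measured.

1. Follow many contacts, recording flat length, junction width and center separation at the onset of fast collapse. Test this threshold at different frame and shear rates.
2. Since water content sets the scale, measure equatorial φ in each movie.
3. To quantify stored deformation, triangulate the centers. Assign each triangle a tensor Q along its long axis, of magnitude ln(aspect ratio)/2, and average by area.
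4. Without exchanges, elongation follows the pure shear rate Vxx. The reversible fraction is therefore f = (dQxx/dt)/Vxx. Differentiate along the flow, and time-average numerator and denominator before dividing.
5. Exchanges reduce f. Set q = sign(Vxx)Qxx and fit f = 1 − 0.5 exp[(q−Q*)/λ], giving yield elongation Q* and width λ. Confirm that integrating dQxx/dt = fVxx recovers the observed shapes.
6. Larger cutoffs lower Q*, so run quasistatic vertex simulations at several ℓ, matching size spread and strain amplitude. Choose α to reproduce Q*(φ), and compare with step 1.

The simulations become unreliable above ℓ√ρ ≈ 0.3, so α = 4.4 requires φ above about 0.995. Use direct imaging for wetter samples. The yielding analysis also requires droplets to relax faster than they are sheared.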